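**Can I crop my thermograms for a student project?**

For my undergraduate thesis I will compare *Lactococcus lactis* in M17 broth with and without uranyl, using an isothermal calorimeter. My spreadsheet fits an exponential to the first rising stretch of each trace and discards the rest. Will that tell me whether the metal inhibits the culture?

**Best answer**

Keep the entire trace, recorded until it settles near baseline, and plot blank-corrected heat flow against cumulative heat. Compare replicated treatments and controls on initial slope and on the height and position of every later peak. Use the time axis to check lag.

There is an *L. lactis* strain in which uranyl hardly alters the first rise but makes the second peak smaller and brings it on at less accumulated heat. Cropping would discard that evidence. Write "no inhibition" only if your cultures agree with the controls in every phase.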